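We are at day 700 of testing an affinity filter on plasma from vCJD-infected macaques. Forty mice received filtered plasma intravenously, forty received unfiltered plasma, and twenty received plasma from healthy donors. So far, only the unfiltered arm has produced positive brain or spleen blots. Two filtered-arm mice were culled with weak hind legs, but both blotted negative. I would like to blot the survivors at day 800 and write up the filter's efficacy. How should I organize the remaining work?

Fix the spinal cord of every remaining mouse, however healthy, and run prion protein immunohistochemistry at cervical, thoracic and lumbar levels. Plasma recipients can harbour deposits there while brain and spleen blot negative, so your filter may look better than it is. Keep day 800, as silent deposits may appear only in very old animals.

1. Log limb and tail weakness before culling. Split brains and spleens between freezing for blots and fixation for staining.
2. Validate SAF-32 staining on positive and aged negative cord. Have brain and cord vacuolation graded blind against your healthy-donor group.
3. Call any mouse with resistant protein or specific deposits infected. Otherwise negative mice lacking cord sections are indeterminate.
4. Treat your two weak mice as suspected cases unless another cause emerges, along with any showing lesions alone. Disease without detectable abnormal protein can transmit. Bioassay may resolve them, whereas negative amplification assays cannot.
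5. Report 1 − (filtered attack rate/unfiltered attack rate) with confidence intervals, using blot positives first, then adding staining positives, then suspects.

Your filter may well work, but falling estimates would suggest that atypical disease is getting through.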